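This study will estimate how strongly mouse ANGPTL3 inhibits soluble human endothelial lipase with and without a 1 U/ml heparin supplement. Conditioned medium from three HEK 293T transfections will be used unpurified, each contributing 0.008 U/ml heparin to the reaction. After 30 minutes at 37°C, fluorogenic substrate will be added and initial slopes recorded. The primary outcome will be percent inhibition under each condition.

Percent inhibition will equal 100 × [1 − (slope with ANGPTL3 / slope without ANGPTL3)], with both slopes taken from the same harvest, heparin concentration and incubation time. Supplemented wells need their own baseline because heparin can accelerate the enzyme's decay, which an unsupplemented baseline would count as inhibition.

The supplement also blocks ANGPTL3, and matching does not reverse this. Conclusions about whether the protein is active will therefore rest on the wells containing only 0.008 U/ml heparin.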